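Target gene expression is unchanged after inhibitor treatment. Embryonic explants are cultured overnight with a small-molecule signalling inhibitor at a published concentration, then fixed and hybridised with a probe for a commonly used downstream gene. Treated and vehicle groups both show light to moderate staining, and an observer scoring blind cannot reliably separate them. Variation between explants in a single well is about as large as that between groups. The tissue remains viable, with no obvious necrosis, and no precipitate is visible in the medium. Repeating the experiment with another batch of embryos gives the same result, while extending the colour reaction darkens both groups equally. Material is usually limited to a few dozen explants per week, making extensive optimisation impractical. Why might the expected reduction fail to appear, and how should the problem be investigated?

The likeliest problem is that the stain isn't reporting pathway activity. Weak, variable colour in both groups could be background, or residual expression after the pathway has faded in culture. Next come inadequate inhibition, recovery overnight, and a target that responds poorly in this tissue or is maintained there by other signals.

1. Check the baseline first. Hybridise about four fresh and four vehicle-cultured explants together, with a sense control and an intact embryo. No proper pattern in the embryo means the probe or protocol needs fixing. Good staining elsewhere in the embryo shows that the probe works, but not that the gene responds in your tissue. Expression lost only in culture calls for shorter incubation, added ligand or retaining the tissue that supplies it.
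2. If the probe and culture pass, compare vehicle, the published dose and three to five times that dose for four to six hours, using fresh inhibitor and six explants each. Measure your gene and two other direct targets by qPCR, since chromogenic staining easily misses a twofold change. Ideally, choose targets with different response elements, as their sensitivity may differ between tissues.
3. A response only at the higher dose suggests poor penetration or serum binding, so use smaller pieces or less serum. If your gene responds at both, that implicates the old stock, timing or staining, so keep the short assay. If only another target falls, switch to that one.
4. If nothing moves, check an immediate readout, such as effector phosphorylation, and try an unrelated inhibitor before concluding that the gene is independent of the pathway.

Where possible, pair left and right explants from each embryo to reduce variation.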